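Stimulated macrophages release about a tenth of their labeled cholesterol into apoB-depleted mouse serum in four hours. Experience with human serum credits much of this to the transporter ABCA1, overstating its share severalfold, possibly because mouse serum has less of its preferred acceptor.

Similarly, a dose of the oxidant diamide that only delays Bacillus in broth can prevent all colonies on agar, probably because scattered cells cannot clear it together. Each expectation silently imports its original conditions.

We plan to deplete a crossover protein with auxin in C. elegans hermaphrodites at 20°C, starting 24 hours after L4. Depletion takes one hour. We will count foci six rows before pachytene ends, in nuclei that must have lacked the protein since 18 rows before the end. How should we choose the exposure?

This requires a rate for one particular stretch, and a rate established elsewhere will pull the answer toward its source.

| Expectation | Source | Applied to |
|---|---|---|
| Large ABCA1 share | Human serum | Mouse serum |
| Survivable dose | Broth | Agar |
| One row per hour | Average from meiotic entry | Later pachytene |

The resulting 13-hour exposure would leave the protein present too long, possibly hiding its function.

Nuclei slow from 1.2 rows per hour in early pachytene to 0.79 in mid-pachytene and 0.57 in the last 12 rows. Calculate each segment separately: 6 ÷ 0.79 + 6 ÷ 0.57 gives 18 hours, or 19 with the depletion lag. These rates come from untreated worms, so track a photoconverted Dendra2-H2B band on auxin, or bracket 19 hours by a few hours each way.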